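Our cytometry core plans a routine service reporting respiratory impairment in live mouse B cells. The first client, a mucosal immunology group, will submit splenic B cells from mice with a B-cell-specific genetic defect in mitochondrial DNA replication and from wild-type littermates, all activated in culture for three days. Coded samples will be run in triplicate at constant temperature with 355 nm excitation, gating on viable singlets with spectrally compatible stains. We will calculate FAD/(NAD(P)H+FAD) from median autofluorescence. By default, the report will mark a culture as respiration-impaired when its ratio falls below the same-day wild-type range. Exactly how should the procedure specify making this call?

The default rule assumes that impaired respiration lowers the ratio. Over minutes this is sound, because blocking electron transport accumulates fluorescent NADH and reduces flavoproteins to their dim forms while the cell's composition stays fixed. If the two signals start equal, a 50% rise in NAD(P)H moves the ratio from 0.50 to 0.40.

These cells, however, will have spent three days growing and dividing with defective mitochondrial DNA replication. That is ample time to change mitochondrial mass, flavoprotein content, NADPH and glycolytic NADH oxidation. In the same illustration, a 50% rise in flavin signal erases the fall, and a doubling raises the ratio to 0.57. Activated B cells enlarge severalfold, so differences in composition on this scale are plausible. The ratio cancels size only when both signals scale together. An impaired culture could therefore lie below, within or above the wild-type range, though findings on an upward shift vary from lab to lab.

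Coding, constant temperature and viability gating control bias, thermal drift and dead cells, but leave this ambiguity intact. NAD(P)H spillover into the flavin channel at 355 nm mainly compresses differences. The reference range matters more: with five wild-type mice, a normal culture falls below all five one time in six, and technical triplicates do not change those odds.

An acute challenge avoids the composition problem because each culture is compared with itself within minutes. Respiring cells should become more oxidized with an uncoupler and more reduced with a respiratory block, whereas cells with little electron transport should move little either way.

The resting ratio alone thus risks calling impaired cultures normal, and the default should be replaced. The procedure should measure paired aliquots given titrated FCCP or rotenone plus antimycin A, and call impairment when the FCCP ratio minus the inhibited ratio falls below a prespecified lower prediction limit from independent wild-type mice, with same-day controls. Resting shifts in either direction should be reported only as altered redox state. Before routine calls are issued, this rule should be validated against oxygen consumption in the first client's mutant and wild-type cultures.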